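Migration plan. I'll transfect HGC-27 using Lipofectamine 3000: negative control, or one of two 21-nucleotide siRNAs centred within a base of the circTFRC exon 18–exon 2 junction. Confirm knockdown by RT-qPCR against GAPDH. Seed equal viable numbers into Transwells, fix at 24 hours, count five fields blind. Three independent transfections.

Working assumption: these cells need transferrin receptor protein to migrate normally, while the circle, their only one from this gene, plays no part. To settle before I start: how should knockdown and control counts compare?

Counts should be about the same for both siRNAs and the negative control, within the variation between transfections, even though RT-qPCR should show a clear fall in circTFRC.

On the working assumption, losing the circle does nothing to migration. Counts would fall if the siRNAs also depleted linear TFRC mRNA and hence the receptor, which is worth considering because each half of the target sequence occurs in that mRNA. However, centring a 21-nucleotide siRNA within a base of the back-splice leaves only about 9 to 12 nucleotides matching either exon. In the linear message, those two stretches lie far apart, with exon 18 followed by exon 19 and exon 2 preceded by exon 1. Efficient Argonaute 2 cleavage needs pairing through the seed, across the centre and several bases beyond, which neither half provides. A seed match alone could give weak, microRNA-like repression, but this works mainly in 3′ UTRs, and these sites lie upstream of that region. Substantial receptor loss is therefore unlikely. There is also no other TFRC circle in these cells to silence.

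The receptor should stay near its normal level, and seeding equal viable numbers gives each group the same start. I'll go ahead as planned, average the five fields per insert, and compare groups using the three transfections as replicates. The expected result is circle knockdown with migration near 100% of control for both siRNAs.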